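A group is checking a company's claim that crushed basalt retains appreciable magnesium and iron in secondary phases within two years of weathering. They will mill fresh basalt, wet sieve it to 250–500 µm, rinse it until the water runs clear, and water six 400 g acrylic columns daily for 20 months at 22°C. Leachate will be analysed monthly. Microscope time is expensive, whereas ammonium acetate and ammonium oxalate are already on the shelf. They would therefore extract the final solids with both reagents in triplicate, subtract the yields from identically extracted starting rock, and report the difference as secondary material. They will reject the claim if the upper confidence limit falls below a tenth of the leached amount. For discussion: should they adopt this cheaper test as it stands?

Let's start with whether the columns give the claim a fair chance. Twenty months is a little short of two years, but close enough for a reasonable test if we state the duration. Acrylic contributes no meaningful magnesium or iron, and triplicates from six columns should describe the scatter well. So the decision rests on what the subtraction measures.

These extractions were devised for soils, where long weathering has usually removed much of the reactive primary material and left exchange sites and poorly crystalline oxides. Our sample is almost entirely fresh rock. Acid oxalate also attacks magnetite and olivine, and can attack glass, while acetate releases magnesium from freshly broken surfaces. Subtracting the starting rock seems to handle this, but only if the primary minerals give the same yield after 20 months as on the first day.

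We have good reason to doubt that. Milling leaves damaged surfaces and adhering ultrafine particles, which can remain after the rinse runs clear. They dissolve readily in the extractants, and they are also what daily watering removes first. Our difference is therefore secondary material gained minus extractable primary material lost. It could be zero or negative even with real retention.

Could that bias be too small to matter? The rejection threshold is only a tenth of the leached amount, so if just a tenth of the leached magnesium came from material that the initial extraction counts, the baseline would fall by the whole threshold. Iron is more awkward still, because little normally escapes an aerated column near neutral pH, making its threshold tiny beside the oxalate yield of the rock. Neither reagent reliably recovers magnesium built into clays, which also pushes us towards rejection. More replicates would only tighten the interval around a biased number.

So we should not adopt the test as it stands. We should keep the columns and base the verdict on electron microscopy with elemental analysis of sectioned grains, comparing randomly chosen weathered and starting material to estimate coating volume and composition. I am confident that the subtraction cannot justify rejection, though whether appreciable secondary material forms remains open.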